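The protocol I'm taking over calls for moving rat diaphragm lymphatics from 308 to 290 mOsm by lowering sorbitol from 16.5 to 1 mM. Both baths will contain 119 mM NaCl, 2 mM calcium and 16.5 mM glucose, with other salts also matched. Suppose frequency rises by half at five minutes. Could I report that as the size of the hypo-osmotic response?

A reviewer's first thought would be diluted ions, but the salts don't change. My own doubt concerns treating a major component as mere ballast. Anything that plentiful can have chemical effects, and removing it removes those too. I remember that DNA delivery into wall-free Ilyonectria fungal cells succeeds or nearly fails depending on which sugar alcohol supports them, even at equal molarity. The reason is unknown, but equal osmolarity clearly needn't mean equal treatment.

My step lowers osmolarity and withdraws sorbitol together. Part of the rise would probably be release from inhibition, so I would overstate the osmotic response.

Indeed, 16.5 mM sorbitol in place of glucose leaves these vessels about 20% slow, so I couldn't make that claim. I'll step from 16.5 to 1 mM mannitol instead. Beforehand, I'll check that our glucose levels don't suppress beating relative to 5 mM, and validate the substitution at one that doesn't. Vessels will settle in glucose-only solution, saving mannitol's roughly twenty reliable minutes for a five-minute baseline and one test, followed minute by minute.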